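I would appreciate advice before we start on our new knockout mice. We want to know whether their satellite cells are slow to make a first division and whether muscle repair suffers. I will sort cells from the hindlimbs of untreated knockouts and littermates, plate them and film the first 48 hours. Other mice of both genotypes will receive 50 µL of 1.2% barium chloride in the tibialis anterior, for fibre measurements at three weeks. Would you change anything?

Go ahead with both experiments as designed, including the 50 µL injection.

The amount injected matters when first divisions are timed in cells from muscle injured during the previous two days. A large dose then leaves few satellite cells and holds back their division, which is why 10 µL is preferred for that work. Your filmed cells come from untreated animals. Isolation and culture activate them, and they never encounter barium chloride, so it cannot affect their survival or timing.

Digest and sort both genotypes side by side, plate them at equal density in the same medium, and record the time from plating to each cell's first division. Count the cells that die or remain undivided too, and treat the mouse as the replicate.

Your injected animals supply only a three-week measurement. By then the early effect of volume has faded, and widespread fibre damage is what makes the comparison fair. Measure the cross-sectional area of centrally nucleated fibres at matched levels, blind to genotype, as you normally would.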